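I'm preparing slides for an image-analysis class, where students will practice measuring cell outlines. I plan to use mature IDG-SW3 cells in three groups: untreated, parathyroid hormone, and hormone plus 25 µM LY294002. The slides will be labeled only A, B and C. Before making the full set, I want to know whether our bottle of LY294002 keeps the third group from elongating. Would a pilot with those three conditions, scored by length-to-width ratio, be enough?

Yes, that pilot will do. A second inhibitor becomes necessary when someone uses a drug's effect to claim that a kinase is required. In these cells, LY294002 blocks elongation and wortmannin doesn't, so a claim about PI3K would need both drugs and proof that each kept the kinase suppressed.

You only need to know whether this bottle stops the shape change. Your students will measure the same outlines whichever protein the drug acts on, so wortmannin and phospho-Akt blots would have no bearing on your decision.

Set up replicate coverslips for your three conditions, with the same amount of solvent in each. Add the LY294002 shortly before the hormone, and use the incubation time, fixation and stain that you intend for the class. Photograph fields without knowing their treatment, and compare the average length-to-width ratio per coverslip.

If the hormone lengthens the cells and the drug-treated group stays close to the untreated one, make the full set of slides with that bottle at 25 µM.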